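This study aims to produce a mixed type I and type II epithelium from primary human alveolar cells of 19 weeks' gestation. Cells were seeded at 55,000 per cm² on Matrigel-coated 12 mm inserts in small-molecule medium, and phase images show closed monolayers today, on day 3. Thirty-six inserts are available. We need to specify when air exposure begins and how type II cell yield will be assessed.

These monolayers have only just closed, so most type II accumulation is still ahead. Because submersion favors that accumulation, lifting today would reduce the yield. The main group will therefore remain submerged until day 14, then spend seven days in air to mature junctions and surfactant production. The endpoint will be 100 × HTII-280+ cells / total nuclei, reported alongside positive cells per area. Since the size of the benefit is uncertain, we will estimate it against inserts lifted today and inserts never lifted, fixing all groups on day 21.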